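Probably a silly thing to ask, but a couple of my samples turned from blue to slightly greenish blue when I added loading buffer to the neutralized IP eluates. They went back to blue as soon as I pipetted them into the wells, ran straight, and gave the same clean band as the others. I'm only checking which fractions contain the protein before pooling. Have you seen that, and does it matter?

It doesn't matter here, so go ahead and pool the fractions that contain your band.

This is a familiar effect of bromophenol blue, which is also a pH indicator. It turns from blue through green to yellow as the pH falls from about 4.6 to 3. Those samples probably carried a little residual acid from the elution, and the running buffer brought the pH back up in the wells. Straight lanes and the same clean band show that the gel was unaffected.

Since you're keeping the protein, spot a microliter of the pool on pH paper. If it is still acidic, add a little 1 M Tris, pH 8 to 8.5, until it reads about 7 to 8. Next time, a microliter of the same Tris will turn any green gel sample blue before heating.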